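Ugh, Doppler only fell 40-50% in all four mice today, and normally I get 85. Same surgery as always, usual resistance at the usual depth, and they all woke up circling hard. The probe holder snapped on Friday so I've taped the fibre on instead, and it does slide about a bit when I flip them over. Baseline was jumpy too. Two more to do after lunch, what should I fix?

It's almost certainly the taped fibre. A sliding tip gives a jumpy baseline and ends up sampling different cortex, while the usual resistance and hard circling suggest your occlusions were fine. Don't push the filament deeper to chase 85%, as you risk perforating the vessel.

Glue the fibre on for this afternoon. Clear and dry the skull at your usual spot, roughly 1 to 2 mm behind bregma and 5 mm lateral, and fix the tip perpendicular to the bone with cyanoacrylate and accelerator. If the probe can't take glue, glue down a short, snug piece of tubing as a sleeve. Tape a slack loop of cable to the table so turning doesn't tug it.

Take the baseline after flipping, once it has been steady for a couple of minutes, and nudge the cable to check it holds. If it still jumps, clean the tip and check the connector and fibre for damage from Friday. If you can't get a stable trace and Doppler is an inclusion criterion, postpone the last two.

Flag this morning's four as having unreliable readings, confirm their infarcts by MRI or histology, and apply the same inclusion decision across groups.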